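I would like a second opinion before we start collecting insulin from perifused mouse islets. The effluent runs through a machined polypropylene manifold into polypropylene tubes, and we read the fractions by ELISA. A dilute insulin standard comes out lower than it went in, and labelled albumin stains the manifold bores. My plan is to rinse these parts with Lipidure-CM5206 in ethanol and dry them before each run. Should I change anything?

Coating from ethanol is the standard procedure, and its weak spot is PDMS, where it can leave the walls about as sticky as before. That rubber probably needs swelling with a chloroform-rich solvent to anchor the polymer. Your manifold and tubes are polypropylene, which is commonly coated from ethanol, so your plan can stand.

Dissolve 99 mg of polymer in 25 mL of absolute ethanol (19.7 g) to make 0.5 wt%. Wet all the inner surfaces of the clean, dry parts, drain them thoroughly, and leave them until the solvent has evaporated. Pay attention to blind corners in the manifold, where liquid lingers. Flush with perifusion buffer before use.

Next, send an insulin standard through coated and uncoated assemblies at your normal flow rate. Choose a concentration near basal secretion, since a small loss matters most there. Divide the collected concentration by the starting concentration, checking both early and late fractions. Once the coated assembly returns the standard within the precision of your ELISA, you can load the islets.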